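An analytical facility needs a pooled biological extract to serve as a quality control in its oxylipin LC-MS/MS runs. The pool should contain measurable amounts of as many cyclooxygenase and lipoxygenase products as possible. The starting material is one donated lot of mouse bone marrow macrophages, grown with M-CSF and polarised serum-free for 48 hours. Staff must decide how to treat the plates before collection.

An analyte is useful in the pool only when amount formed × recovery × fraction injected exceeds the on-column quantification limit. The assay fixes the last two terms, leaving formation as the one to increase.

Formation depends on the trigger. In these cells, the conventional A23187 pulse (2.5 µM, 15 minutes) may leave minor products below that limit. Sterile-filtered Staphylococcus aureus-conditioned medium typically generates much more across the cyclooxygenase and 5-, 12- and 15-lipoxygenase classes, so it is the logical choice.

Cover each well of a six-well plate with 1.5 mL PBS containing 1 mM calcium chloride. Add ready-made conditioned medium at 1% v/v and incubate at 37 °C for 3 hours. Precipitate the supernatant with 3 mL ice-cold methanol containing deuterated standards (over 2 hours, −20 °C), then centrifuge, acidify and extract on C18.

Reports are few and inconsistent, so before pooling, check viability, a cell-free stimulus blank and protein-normalised induction over 1% uninoculated broth. The argument does not extend to platelet-activating factor, which needs another source.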